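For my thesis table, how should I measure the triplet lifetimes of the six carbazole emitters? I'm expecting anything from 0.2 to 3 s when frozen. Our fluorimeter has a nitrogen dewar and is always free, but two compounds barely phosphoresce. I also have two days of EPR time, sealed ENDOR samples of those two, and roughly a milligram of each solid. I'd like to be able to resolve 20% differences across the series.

Measure all six by shuttered phosphorescence decay at 77 K, and use the EPR time to check the two weak emitters. Free instrument time lets you average extensively, and 5% repeatability is enough to resolve 20% differences.

- Make roughly 20 to 50 µM solutions in one degassed glass, ideally the ENDOR solvent, or otherwise 2-methyltetrahydrofuran. This takes well under your milligram.
- Record a delayed spectrum first, since a trace impurity can dominate a weak carbazole afterglow.
- Excite to a steady level, close the shutter (within about 20 ms), and record for at least five lifetimes plus baseline. Widen the emission slits for the weak pair.
- Confirm that halving the excitation leaves the lifetime unchanged, then report the mean and standard deviation of three separate freezes.

For EPR, put the sealed samples at 77 K, sit on the half-field triplet line in CW mode, and average decays after shuttering the light. Use nonsaturating power and a time constant of 10 ms or less. Avoid substituting a laser-induced echo decay, which can reflect spin relaxation rather than triplet lifetime.

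Check beforehand whether the ENDOR solvent is deuterated. With decay this slow, small losses to the glass matter, so solvent deuteration could lengthen a lifetime enough to mimic a 20% difference. The size is uncertain for carbazoles, so match the deuteration throughout, making fresh EPR tubes if necessary.

Run one bright compound both ways. If the methods agree, you can use EPR values wherever the emission is too weak, noting the method, solvent and deuteration in the table.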